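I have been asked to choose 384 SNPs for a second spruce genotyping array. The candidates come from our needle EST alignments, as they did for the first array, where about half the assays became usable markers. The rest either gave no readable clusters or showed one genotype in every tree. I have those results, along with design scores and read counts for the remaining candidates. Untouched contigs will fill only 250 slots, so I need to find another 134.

My first thought is to pool the contigs that gave us nothing and sort by design score. But that score concerns whether an assay will work, and I also need the SNP to be real.

An unreadable assay probably had an intron or variant under an oligo, which I can escape by moving along the contig. A clean, monomorphic call is more worrying, because the erroneous reads or rare haplotype behind that prediction may support its neighbours too.

So I will label the two outcomes separately, set aside probable paralogues with heterozygosity above about 0.9, and draw the 134 from failed contigs, avoiding the old oligo sites. Those should yield about as well as untouched contigs, at two assays per marker. Monomorphic contigs come last, at about three. Within each group, I will prefer more than two minor-allele reads.

I should confirm that we tested plenty of trees from near the discovery population, since otherwise monomorphism means less. The evidence for these ratios is thin, so afterwards I will calculate assay success times the polymorphic fraction for each group.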